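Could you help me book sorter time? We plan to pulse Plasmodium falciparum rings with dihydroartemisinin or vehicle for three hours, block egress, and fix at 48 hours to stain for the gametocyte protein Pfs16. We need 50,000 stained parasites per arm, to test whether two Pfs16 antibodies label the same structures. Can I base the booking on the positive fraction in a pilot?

You would be planning around an early marker, so I first asked what those cells must go on to do. Counting a first step exaggerates success whenever later steps can fail. After rings meet dihydroartemisinin, Pfs16 positivity can rise within that cycle with no detectable gain in developing gametocytes. Anyone measuring conversion would need day-4 morphology or an independent reporter before believing such a rise.

Your comparison, however, needs only fixed cells containing the antigen. The drug may well add positives that would never have become gametocytes, but those still count towards your 50,000.

So yes, use the pilot. For each arm, divide 50,000 by the positive fraction of all events, including uninfected red cells, and then by the event rate. Add your usual allowance for setup and sorting losses, and book that long.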